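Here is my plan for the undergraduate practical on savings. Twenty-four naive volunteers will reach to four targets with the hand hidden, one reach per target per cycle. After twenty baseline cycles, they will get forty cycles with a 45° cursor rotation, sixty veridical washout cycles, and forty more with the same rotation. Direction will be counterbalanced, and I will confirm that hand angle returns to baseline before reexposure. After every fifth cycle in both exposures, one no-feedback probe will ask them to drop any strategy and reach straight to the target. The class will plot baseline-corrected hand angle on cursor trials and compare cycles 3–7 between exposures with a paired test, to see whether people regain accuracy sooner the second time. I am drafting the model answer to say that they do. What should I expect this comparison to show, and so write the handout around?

Hand angle on your cursor trials will reflect both deliberate aiming and automatic recalibration. A 45° rotation is large enough that most people notice it and gradually work out where to aim. When it returns, they can retrieve that solution instead of searching again, which is the main reason relearning is faster in this kind of task.

Could sixty washout cycles remove that advantage? Those 240 reaches should clear the aftereffect, but returning the hand to baseline does not make someone forget a useful strategy. Your check before reexposure also means that an early advantage cannot reasonably be put down to leftover adaptation. Counterbalancing handles directional biases, provided you align the signs before averaging, and eighty baseline reaches should absorb most of the simple familiarization with the apparatus.

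The automatic component need not improve, and may even be smaller the second time. That would matter if your model answer concerned the probes, where people are told to stop aiming. But your class is comparing cursor trials, where recalled aiming counts and should comfortably outweigh such a reduction early on. The probe instruction might itself hint that a strategy is useful, and one probe falls inside your window. Still, it first arrives after cycle 5, so any hint could help only the last two cycles analyzed, while the brief interruption occurs in both exposures.

Cycles 3–7 cover reaches 9–28, when a naive group should still be well short of full compensation. A few quick learners may have little room to improve, but they are unlikely to erase the group difference. With twenty-four paired observations, you have about 80% power for a mean improvement of 0.6 standard deviations of the individual differences, and I would expect at least that here.

Run it as planned, and write the handout around savings: hand angle in cycles 3–7 should be closer to the required 45° during the second exposure. I am confident of the direction and think a significant result likely, although not every volunteer will show it.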